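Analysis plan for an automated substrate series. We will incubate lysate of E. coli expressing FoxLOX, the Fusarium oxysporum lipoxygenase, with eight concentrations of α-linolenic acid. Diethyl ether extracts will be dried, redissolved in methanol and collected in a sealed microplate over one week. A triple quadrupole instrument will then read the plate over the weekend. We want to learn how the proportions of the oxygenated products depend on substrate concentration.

Ordinarily, every peak from such a plate would be counted as an incubation product, but that assumes the solvent is inert. After handling in methanol, these extracts contain two isomers of 9-methoxy-16-hydroxy-10,12,14-octadecatrienoic acid in a 1:1 ratio, probably because methanol opens an extracted epoxide. Since our wells would wait for different periods, a solvent effect could pass for a concentration effect. We will therefore choose the solvent before filling the plate.

1. We will divide one fresh ether extract into three portions, keeping the products as free acids.

2. The first will go straight to LC/MS, with no methanol in its workup, the mobile phase or the needle wash.

3. The second will be held in methanol and the third in dry acetonitrile, at the same temperature. Each will be injected after a few minutes and after several days, using the same methanol-free method. The early injection matters because a need for long contact is unproven.

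4. In every run, we will look for two roughly equal peaks at m/z 323 in negative mode, the calculated value for the methoxy acids.

5. If their identity needs confirming, we will separate reduced methyl esters on silica, using 0.7% isopropanol in hexane for 0–20 minutes at 210 nm, then 5% for 20–40 minutes at 270 nm. The methoxy pair precedes the 15,16-diol and the 9,16-diols. GC/MS of the trimethylsilyl ethers, before and after hydrogenation, will identify them.

6. Any methoxy pair will be reported separately as a probable solvent artifact.

If the pair develops only in methanol, we will remove that solvent from the plate, and from all preparation if minutes are enough to produce it. Dry acetonitrile at −80°C will be the first storage option to test. Until it proves adequate, we will inject each day's extracts as soon as they are ready.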